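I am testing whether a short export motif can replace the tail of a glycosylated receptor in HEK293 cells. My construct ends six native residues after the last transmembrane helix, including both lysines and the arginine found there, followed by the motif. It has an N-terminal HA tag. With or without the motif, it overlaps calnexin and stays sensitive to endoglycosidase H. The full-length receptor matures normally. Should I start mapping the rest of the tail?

Yes, go ahead. Retention can be misleading when a cut strips away the basic residues that help seat the last helix, because even an active motif may then fail to get the protein out. Your construct retains its native lysines and arginine, so there is nothing to restore at that junction. The imaging and digestion agree that the motif is insufficient for endoplasmic reticulum exit in this backbone.

Make a nested series with progressively longer native tails, each with and without the motif. Choose boundaries that keep any predicted amphipathic helix intact, and test that helix separately from any lipid attachment site. Keep the HA tag and aim for similar expression levels.

Run each lysate untreated, with endoglycosidase H, and with PNGase F to mark the fully deglycosylated position. Divide the resistant band's intensity by total receptor in the endoglycosidase H lane, and compare with full-length receptor. Confirm promising constructs by staining unpermeabilized cells.

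A segment that restores maturation could support either folding or export, so follow up with a folding assay such as ligand binding.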